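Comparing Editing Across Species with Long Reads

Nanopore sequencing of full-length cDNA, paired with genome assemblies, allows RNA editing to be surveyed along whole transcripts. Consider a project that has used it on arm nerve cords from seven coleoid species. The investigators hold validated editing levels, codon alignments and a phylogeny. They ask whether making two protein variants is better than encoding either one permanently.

On any platform, the answer lies in how often edited adenosines become genomic G. Excluding edits that recreate ancestral residues fails because adaptation and compensation both predict them.

Retain every site and analyze lineages individually. Since substitution erases editing, withhold the focal descendant from conservation filters and editing calls. Average the levels of two other edited species, including a descendant of the ancestor concerned.

Let N and S count recoding and synonymous sites above 10% editing, and Nw and Sw those below 5%. If weak sites favor A, and selection removes strong unwanted editing no less efficiently, NA = S × Nw/Sw caps the strong sites favoring A. Were editability worthless, at least NG = N − NA would favor G. Substitutions should then reach NA × RN + NG × RS, where RN and RS are nonsynonymous and synonymous A-to-G rates at comparably filtered background adenosines. A deficit beyond simulated sampling error supports adaptation without identifying individual sites.

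Published coleoid results conflict, and the cause is unknown. Repeat the calculation with different species, then with a different criterion for ancestral editing.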